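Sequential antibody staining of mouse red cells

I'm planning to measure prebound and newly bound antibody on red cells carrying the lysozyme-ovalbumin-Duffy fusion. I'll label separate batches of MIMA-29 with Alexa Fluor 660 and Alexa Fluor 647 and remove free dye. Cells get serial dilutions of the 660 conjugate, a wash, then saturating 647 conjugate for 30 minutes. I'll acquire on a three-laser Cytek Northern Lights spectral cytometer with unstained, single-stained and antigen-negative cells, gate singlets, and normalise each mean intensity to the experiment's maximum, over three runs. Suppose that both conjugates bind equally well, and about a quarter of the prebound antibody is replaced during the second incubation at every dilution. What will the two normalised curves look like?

I'll call the fraction of sites occupied after the first incubation f. Replacing a quarter leaves 0.75f carrying the 660 conjugate, while the 647 conjugate fills the rest, 1 − 0.75f.

Could the second antibody run out? As a rough estimate, a million cells with 10,000 to 100,000 sites each can bind 2.5 to 25 ng of IgG. A microgram is at least a fortyfold excess, and at tens of nanomolar it should fill free sites within minutes, comfortably inside 30 minutes.

I also wonder whether these neighbouring dyes distort each other. Their spectra overlap heavily, but a spectral instrument can separate them with matched single stains, at the cost of extra spread that affects means little. Energy transfer needs distances below about 10 nm. My assumed density over roughly 90 µm² of membrane puts sites 30 to 100 nm apart, so it should be minor unless the antigen is strongly clustered.

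Finally, I consider the normalisation. Dividing each colour by its own maximum cancels the constant 0.75 in the 660 signal, but leaves the replacement visible in the 647 signal.

So I expect opposing sigmoid curves against log 660 concentration. The 660 curve rises from zero to 100%, with the same shape it would have without exchange. The 647 curve falls from 100% to a floor of about 25%, provided the first antibody reaches saturation. At half occupancy they read 50% and about 63%, and they cross near 57%. That floor represents replaced antibody, so I wouldn't read it as sites left unoccupied.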